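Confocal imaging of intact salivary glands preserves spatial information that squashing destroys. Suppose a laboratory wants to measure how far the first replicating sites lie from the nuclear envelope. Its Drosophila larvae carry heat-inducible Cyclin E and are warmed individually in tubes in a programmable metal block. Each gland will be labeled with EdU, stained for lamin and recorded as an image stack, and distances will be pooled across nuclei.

A hasty analysis would report the positions of later replication sites as though they were the first. With the block at the conventional 37 °C, all nuclei label within two to three hours, yet they have started at widely different times. Uneven recovery from heat-arrested transcription is the likely cause, and changing the heater or microscope does not remove it.

Program a 30-minute pulse at 35 °C, verifying the temperature with a probe inside a moist, ventilated tube. Nuclei then start within roughly 20 minutes of one another. Load third instars close to pupation, since younger glands are still endocycling. Return them to room temperature, and dissect 70 minutes later for the first entrants or 90 minutes later for nearly complete labeling. Give the glands 7–10 minutes in PBS containing 4 µM EdU, then fix at once.

This schedule comes from SuUR mutants reared at 18 °C and may shift elsewhere. Calibrate it with squashes taken at ten-minute intervals between 60 and 100 minutes, including unheated controls. Adopt the earliest time at which almost all nuclei show early patterns, with bright sites in open regions and unlabeled compact bands.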